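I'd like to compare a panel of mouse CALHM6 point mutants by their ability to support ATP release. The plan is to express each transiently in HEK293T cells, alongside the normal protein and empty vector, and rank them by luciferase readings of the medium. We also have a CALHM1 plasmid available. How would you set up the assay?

Most people would start by briefly chelating calcium. That releases ATP from CALHM1 transfectants, but a 20-minute chelation gives no detectable mouse CALHM6-dependent release in HEK-derived cells. The cause is unknown. Even your normal protein would look inactive, leaving nothing to rank.

There is a working alternative in mouse bone marrow-derived macrophages. Whether it transfers to transfected lines is open, particularly as HEK293T cells generally respond poorly to LPS, so try it first with only normal CALHM6 and vector.

Keep the cells in calcium-containing medium and add 50 µg/ml poly(I:C) and 100 ng/ml LPS together with 1 mM ARL 67156 to protect released ATP. Give parallel wells of both transfectants only the inhibitor. After three undisturbed hours, read ATP against nanomolar standards in matching medium. Subtract the vector's rise from CALHM6's, and compare LDH for gross differences in lysis.

If nothing separates them, check expression and recovery of added ATP, and don't declare the protein inactive. Hold back the mutants until an assay distinguishes normal CALHM6 from vector.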